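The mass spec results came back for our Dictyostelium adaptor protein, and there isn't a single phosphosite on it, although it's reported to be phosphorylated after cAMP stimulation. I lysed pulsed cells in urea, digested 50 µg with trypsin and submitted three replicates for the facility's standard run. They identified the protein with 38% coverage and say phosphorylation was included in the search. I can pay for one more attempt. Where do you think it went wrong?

Most likely the problem was the lack of enrichment. Phosphopeptides are rarely picked up in a standard run of whole lysate, and 62% of your protein went unseen, so this doesn't contradict the published result.

First, ask the facility whether the reported or likely sites were covered. Then I'd make these changes:

- Confirm the stimulation. Responses to cAMP often peak within 5 to 60 seconds. Basalate developed cells with caffeine, add 1 µM cAMP, and find the peak by gel shift or Phos-tag blot, with phospho-ERK2 as a positive control.
- Purify the protein. Immunoprecipitate from about 5 to 10 mg of lysate, aiming for a Coomassie-visible band. Lyse directly in hot 1% SDS to stop phosphatases, then dilute tenfold into Triton buffer with phosphatase inhibitors.
- Check the digest on paper. If trypsin gives very long or tiny peptides around likely sites, digest half with chymotrypsin or Glu-C.

Without a tag or suitable antibody, digest 1 to 2 mg of lysate and request Fe-IMAC or titanium dioxide enrichment instead.

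I'd spend the run on unstimulated and peak samples, give the facility the candidate phosphopeptides to target, and submit only after an aliquot of that same preparation shows a response.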